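Dear student,

A rule drawn from typical successes will turn away real cases that lack the typical trait, and it will turn away the same kind every time.

Disease-associated prion protein, for instance, is recognized by surviving a protease and shifting to a smaller size. Dried onto steel, it can survive without shifting, possibly because attachment hides the cleavage sites. Insist on the shift and you may pass a contaminated surface.

In prime editing, guides that nick the second DNA strand only after editing reduce unwanted mutations. A search confined to Cas9's preferred recognition motif often finds none, although a weakly recognized motif may supply one. The chemistry differs, but both rules reject candidates untested. Now to your question.

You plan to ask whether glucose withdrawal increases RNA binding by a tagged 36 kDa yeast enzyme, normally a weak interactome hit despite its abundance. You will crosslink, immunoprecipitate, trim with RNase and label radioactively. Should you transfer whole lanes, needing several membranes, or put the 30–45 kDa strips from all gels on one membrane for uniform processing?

Cutting strips decides what a positive looks like before you have seen one. The strip is your preferred motif, and a minor form running outside it is your unshifted prion. If that form carries the response, you would conclude that glucose changes nothing. Only one protein provides a precedent, and why its form migrates differently is unknown, so you cannot guess a safe place to cut.

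Take whole lanes. Image them, probe the same membranes for the tag, and seek a tag band under every radioactive band before suspecting another protein. Score each against its own tag signal, with untagged and no-UV controls in both conditions.

A form seen without UV may still have arisen after lysis, and starvation could change the extract's protease activity. Before claiming a subpopulation, especially a fast-running one, exclude cleavage by incubating both lysates with and without inhibitors. And don't declare an unlabeled main band inactive, since the kinase may label its RNA poorly.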